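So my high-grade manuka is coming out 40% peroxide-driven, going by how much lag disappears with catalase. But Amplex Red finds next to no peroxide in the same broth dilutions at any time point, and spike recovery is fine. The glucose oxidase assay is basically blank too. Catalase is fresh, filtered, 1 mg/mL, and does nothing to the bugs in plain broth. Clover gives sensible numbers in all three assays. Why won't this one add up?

Most likely your catalase is weakening methylglyoxal (MGO), and you are counting that as peroxide. At 1 mg/mL it can shorten the lag caused by MGO alone. Your plain broth control wouldn't reveal this, and your two chemical assays agree with what is expected of manuka.

The mechanism is unsettled. The protein may bind MGO, since it supplies roughly 1 mM of arginine and lysine residues, comparable to the MGO in a few percent of high-grade manuka. Lag is very sensitive to free MGO, so a modest loss could look like a large effect. Or the preparation may help stressed cells recover, either through stabilisers and impurities or by removing traces of peroxide that only matter to MGO-injured cells. Neither would mean that the honey generates much peroxide.

The key control is a sugar solution containing MGO matched to your manuka, diluted identically. Run it, manuka and clover for 24 hours with no addition, catalase at 1, 0.1 and 0.01 mg/mL, heat-inactivated catalase, and BSA at 1 mg/mL. Heat the enzyme at 95 °C for ten minutes and check that it no longer fizzes in peroxide. It may precipitate, so a lack of rescue in that arm alone proves little.

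If catalase removes as many hours of lag from the MGO control as from manuka, within replicate error, you have no evidence of a peroxide contribution. If manuka loses more, its peroxide share lies roughly between that excess, as a fraction of the honey's total delay, and your 40%. This assumes that delays add and that MGO behaves alike in syrup and honey.

If BSA or dead enzyme shortens the lag, and the manuka effect fades at low catalase doses that still rescue clover, you have a nonspecific effect. Seeing the same pattern with MGO and sugar points to scavenging. If dead enzyme works but BSA doesn't, suspect additives, and desalt the catalase or change preparation. If only active enzyme works, even at low doses and with MGO alone, trace peroxide from the broth or cells is the likely explanation, so try fresh broth kept in the dark.

For routine work, keep the MGO control and use the lowest catalase dose that fully rescues clover, with matched BSA in the comparison wells. I wouldn't report the 40% as peroxide activity, particularly as lag isn't proportional to inhibitor concentration. A shift in MIC on closely spaced dilutions is easier to defend, but needs the same control.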